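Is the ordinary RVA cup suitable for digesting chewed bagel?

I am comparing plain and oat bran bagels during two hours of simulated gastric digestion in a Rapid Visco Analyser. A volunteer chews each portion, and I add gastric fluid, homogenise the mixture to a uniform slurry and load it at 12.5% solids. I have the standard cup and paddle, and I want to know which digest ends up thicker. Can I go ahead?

Best answer: Yes, use the standard cup and paddle. Trouble arises when a chewed bolus goes in as a cohesive lump, which the paddle can drag around the smooth cup without mixing. That case calls for three thin wall baffles to break the lump against. You homogenise before loading, so there is no lump, and baffles would needlessly alter the calibrated geometry. Run both bagels in triplicate at the same solids, speed and temperature, then compare final apparent viscosities. Report them as values for homogenised digests.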